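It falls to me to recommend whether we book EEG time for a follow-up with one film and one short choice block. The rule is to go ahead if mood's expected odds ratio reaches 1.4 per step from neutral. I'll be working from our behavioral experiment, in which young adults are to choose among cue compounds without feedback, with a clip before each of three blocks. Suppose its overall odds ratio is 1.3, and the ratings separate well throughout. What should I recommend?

I can't reject the booking on 1.3. In this task, films keep moving adults' ratings while their hold on choices loosens, and pooling removes roughly a third to a half of the initial effect. Our follow-up depends on that initial effect.

I'll refit the choices by mixed-effects logistic regression, using group (happy 1, neutral 0, sad −1), block (0, 1, 2) and their interaction, which captures the decline. Exponentiating the group coefficient gives the first-block odds ratio. I expect it to exceed 1.3, and I'll recommend booking if it reaches 1.4.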